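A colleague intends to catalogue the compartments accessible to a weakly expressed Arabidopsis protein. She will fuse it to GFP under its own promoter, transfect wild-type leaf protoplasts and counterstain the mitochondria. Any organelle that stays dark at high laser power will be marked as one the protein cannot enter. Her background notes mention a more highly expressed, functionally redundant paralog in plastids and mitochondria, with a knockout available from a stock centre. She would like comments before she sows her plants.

The plan will serve to find the predominant location, but its rule for excluding an organelle is unsafe. Native-promoter BOLA1-GFP leaves mitochondria dark in wild-type Arabidopsis leaf protoplasts, even at a laser power that saturates the plastids. It labels them when the abundant paralog BOLA4 is knocked out, or when a strong promoter drives it. Her protein may behave the same way.

The main revision is to sow the paralog knockout along with wild type and transfect the native-promoter fusion into both in parallel. As a second test, she should express the fusion from a strong promoter, such as UBIQUITIN10, in wild type. The tagged paralog belongs in the experiment as a positive control, together with cells that receive only dye.

She can image 24 hours after transfection, following 3 minutes in 200 nM MitoTracker Orange and two washes. The exposure should suit the faint compartment, and the settings must be the same for both genotypes. She should take the background threshold from the dye-only cells, assess overlap in individual confocal sections and record the proportion of cells that score positive.

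A signal present in the knockout and missing from wild type needs two follow-ups. Restoring the untagged paralog, or repeating the experiment with another knockout allele, checks that the signal depends on the paralog. Measuring her gene's transcript in the knockout checks for compensatory induction. Before describing the added location as normal, she should also look for the protein in organelles purified from wild type.

She is right to start with protoplasts. Stable seedlings give no detectable native-promoter BOLA1 signal in wild type, and only a few labelled mitochondria with both interventions together.

I recommend going ahead once the two extra conditions are added. Her catalogue should name the genotype and promoter behind each location, and replace "cannot enter" with "not detected under these conditions".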